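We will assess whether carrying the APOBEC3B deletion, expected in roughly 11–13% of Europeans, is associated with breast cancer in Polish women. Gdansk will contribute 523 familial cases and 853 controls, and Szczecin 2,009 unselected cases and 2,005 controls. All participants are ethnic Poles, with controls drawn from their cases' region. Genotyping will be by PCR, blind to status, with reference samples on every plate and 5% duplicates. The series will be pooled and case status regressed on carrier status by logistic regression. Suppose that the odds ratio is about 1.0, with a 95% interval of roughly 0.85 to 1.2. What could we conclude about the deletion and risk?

Let's follow the deletion from the woman to the odds ratio. It is inherited, so disease and treatment should not change its presence in her constitutional DNA. At the PCR step, we could lose some carriers to allele dropout, but hiding a real association would take heavy misclassification or errors that differ by status. Reference samples, duplicates and a carrier frequency near the expected value would make that unlikely.

Next we pool the genotypes, and the centre label gets left behind. Gdansk supplies about 21% of our 2,532 cases but 30% of our 2,858 controls, so a regional difference in carrier frequency could leak into the comparison. How much? Even a two-point difference between the cities, multiplied by that nine-point imbalance, shifts the case-control gap by only about 0.2 percentage points. That moves the odds ratio by roughly 2%. We would need a regional gap of around ten points to matter, which is implausible among ethnic Poles. Adding centre to the model is easy and sensible, but should barely change the result.

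Finally, our number blends familial and unselected cases. An effect confined to familial disease could be diluted, although a general susceptibility allele should be, if anything, enriched in those cases.

We can conclude that there is no evidence that carrying the deletion alters overall breast cancer risk in Polish women, and that an increase beyond about 20% or a decrease beyond about 15% is unlikely. Smaller effects remain possible, as do effects limited to rare homozygotes or particular subgroups.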